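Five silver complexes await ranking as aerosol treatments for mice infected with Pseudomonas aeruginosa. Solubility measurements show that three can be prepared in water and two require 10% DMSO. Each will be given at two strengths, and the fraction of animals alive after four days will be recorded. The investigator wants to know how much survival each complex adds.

Write survival at dose d as S + B(d) in water and S + V + B(d) + I(d) in DMSO, where S is water-sham survival, B drug benefit, V the solvent's effect and I their interaction.

Subtracting the DMSO sham removes S + V, leaving B(d) + I(d). Limited evidence suggests that I can cancel most of B at high doses.

To isolate B, give soluble complexes in water against a water sham. To estimate I, add DMSO bridging arms with their own sham, especially at high dose, and subtract the water benefit from theirs.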